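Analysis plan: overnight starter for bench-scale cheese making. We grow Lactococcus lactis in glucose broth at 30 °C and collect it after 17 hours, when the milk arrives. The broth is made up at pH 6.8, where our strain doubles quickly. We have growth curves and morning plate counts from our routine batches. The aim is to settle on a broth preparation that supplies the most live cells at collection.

Choose the starting pH by viable count at 17 hours, testing well above the growth optimum. Cells acidify their broth, so fast early doubling can end in poor survival. Haemophilus influenzae, for example, grows well in supplemented brain-heart infusion started at pH 9.0, leaving roughly four times as many live cells at 18 hours as at pH 7.5. That value may not suit Lactococcus, so we will inoculate broths equally at pH 6.8, 7.5, 8.5 and 9.0 on three days, plate at collection, and adopt whichever gives the highest mean CFU/ml.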